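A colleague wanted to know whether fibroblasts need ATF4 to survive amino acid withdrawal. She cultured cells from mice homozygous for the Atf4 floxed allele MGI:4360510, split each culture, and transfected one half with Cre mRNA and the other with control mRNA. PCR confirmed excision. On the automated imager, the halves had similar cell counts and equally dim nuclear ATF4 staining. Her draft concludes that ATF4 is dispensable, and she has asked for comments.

The conclusion does not follow, because both halves probably lacked ATF4 from the outset. The cassette in this allele reportedly damages the splice donor following exon 1, producing a null before any recombination. Splitting a culture copies that defect into both arms, and excision still looks successful. Published support is limited to one colony, with protein examined in sensory ganglia, so she should test her cells.

The essential addition is fibroblasts from wild-type littermates. She should expose these and Cre-naive homozygous cells to thapsigargin, confirm stress through PERK phosphorylation, and measure ATF4. A blot will help distinguish dim staining from background. After background and loading corrections, induced homozygote signal divided by induced wild-type signal gives the fraction retained. She should also sequence the insertion junctions and examine splicing by RT-PCR.

If wild types stay blank, the assay needs repair. A fraction near one, within wild-type variation, supports her design provided Cre removes the protein. An intermediate fraction means including wild types every time. Near zero, she should treat the cells as constitutive knockouts and compare their survival with wild-type cultures.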